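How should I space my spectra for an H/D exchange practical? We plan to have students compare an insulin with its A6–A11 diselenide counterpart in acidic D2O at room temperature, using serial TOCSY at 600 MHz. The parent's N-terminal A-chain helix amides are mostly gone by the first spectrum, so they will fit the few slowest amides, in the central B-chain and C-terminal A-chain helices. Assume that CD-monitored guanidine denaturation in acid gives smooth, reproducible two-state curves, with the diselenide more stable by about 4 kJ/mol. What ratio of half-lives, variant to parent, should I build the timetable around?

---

What does the textbook predict? If the slowest amides exchange through global unfolding, their half-lives scale with exp(ΔΔG/RT). At room temperature, 4 kJ/mol gives a factor of five.

Is exchange likely to reflect an opening equilibrium? Yes, because chemical exchange is slow in acid and refolding should easily outrun it. Will selenium alter the intrinsic rates? Hardly, at residues away from the bridge. Could association distort things? Somewhat, but matched, dilute samples should limit that.

So does the stability measured by CD belong to the opening that exposes these amides? Here I hesitate. CD sums helix loss across the molecule, and its free energy is extrapolated from concentrated guanidine. A small protein can give a smooth curve even when its segments loosen separately. Reproducibility does not prove that it unfolds as one unit in water.

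What do the parent's data suggest? The N-terminal A-chain helix exchanges long before the other two. It therefore opens readily while they stay protected. That mobile segment is just where the A6 to A11 bridge sits. Larger selenium atoms could improve its packing and shift the CD transition. The students, however, will watch the core around the A20 to B19 disulfide, which is unchanged. If that core opens largely independently, little of the 4 kJ/mol will reach their measurement. The clearest gain could lie in amides that vanish too early to fit in the parent.

Can I exclude fivefold slowing? No, since tight coupling between the regions would produce it. But with moderate confidence, I expect much less.

I would build the timetable around a ratio near one, allowing up to about two. Give both proteins the same schedule, starting with consecutive spectra and then doubling the intervals. Run both once before the class, with a late point that would catch a fivefold difference.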